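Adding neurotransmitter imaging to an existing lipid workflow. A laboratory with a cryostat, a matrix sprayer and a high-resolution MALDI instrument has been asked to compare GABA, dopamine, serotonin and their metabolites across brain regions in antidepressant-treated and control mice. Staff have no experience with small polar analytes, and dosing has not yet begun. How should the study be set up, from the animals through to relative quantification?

Use on-tissue derivatisation with FMP-10, a reactive matrix that makes these poorly ionising amines and their phenolic metabolites detectable.

1. Pilot on spare brains, then allow about eight mice per group.
2. Kill at a fixed interval after dosing, alternating groups. GABA and several monoamine metabolites rise after death, so ideally stop the enzymes in a 95 °C tissue heat stabiliser, starting on unperfused brains within a consistent minute, then freeze. Equally prompt freezing alone suits dopamine and serotonin but probably overstates turnover.
3. Mount matched 12 µm sections on conductive slides, with both groups on each. Desiccate without washing.
4. Spray deuterated analyte standards, then FMP-10 (4.4 mM in 70% acetonitrile, about 20 to 30 passes at 80 °C).
5. Acquire in positive mode at 100 to 150 µm, checking heated sections for small voids and confirming derivatives with standards and MS/MS.
6. Normalise to the matching standards and compare regional means, treating each animal as one replicate.

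Compare treatments within each region, because ion suppression varies with anatomy.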